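A hasty reader would take dark fly neurons to mean that a recombinase had failed. Yet a fluorescent recombination reporter placed inside a native gene can stay dark with all its components supplied, possibly because the cell silences that gene and the reporter with it.

Similarly, activating an engineered Gs-coupled receptor in mouse hunger neurons can drive days of feeding without detectably raising c-fos, the customary activation marker. The reason is unknown. Both readouts demand something beyond the event they are meant to report.

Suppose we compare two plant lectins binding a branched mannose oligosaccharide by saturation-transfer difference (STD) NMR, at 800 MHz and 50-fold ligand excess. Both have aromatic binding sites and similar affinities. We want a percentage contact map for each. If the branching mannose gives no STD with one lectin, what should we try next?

Contact corresponds to recombination or receptor activation, and STD to the stain. The extra demand here is a line narrow enough to measure. With galectins, a binding sugar can broaden until its STD disappears, probably through exchange between free and bound states. If these lectins do likewise, the map will wrongly favour the outer mannoses.

Before repeating anything, overlay each lectin's off-resonance spectrum on that of the free sugar, matching buffer, field and temperature and including a spectrum without a relaxation filter. If the branching mannose broadens severely and selectively with protein, mark it as probably involved and abandon that lectin's percentages. Show broadened protons and STD-positive protons separately, and interpret them together. A competitor should sharpen the affected lines. Report "no contact detected" only if the residue stays sharp and lacks STD.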